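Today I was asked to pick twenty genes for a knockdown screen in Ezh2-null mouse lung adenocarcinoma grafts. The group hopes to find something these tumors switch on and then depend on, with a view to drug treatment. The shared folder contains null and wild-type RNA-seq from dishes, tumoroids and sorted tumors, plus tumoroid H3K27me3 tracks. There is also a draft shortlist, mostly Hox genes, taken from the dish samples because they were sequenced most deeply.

I can only knock down something the grafts express, and that makes me doubt the draft. In this model, Ezh2 loss releases Hox genes in monolayers, but they stay off in tumoroids and tumors. Tumoroids still carry H3K27me3 at those promoters. We could spend our mice targeting silent genes and wrongly conclude that there is no dependency.

The pattern comes from a single model, so I will first check raw Hox counts and promoter tracks in our own samples. If they are silent and marked, they come off the list. EZH2 and global H3K27me3 blots will tell me whether deletion worked.

Then I need separate genotype contrasts, because merging the systems could cancel real effects. I will take genes with log fold change above 0.5 and FDR below 0.05 in both tumoroids and tumors, keeping those whose peaks are gone or down at least twofold. I expect lineage genes like Foxp2, and perhaps fewer than twenty.

I will ask for rescue with wild-type versus inactive EZH2 before we commit animals. Drug follow-up belongs in tumoroids and grafts too, since dishes can miss vulnerabilities such as BET inhibitor sensitivity.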